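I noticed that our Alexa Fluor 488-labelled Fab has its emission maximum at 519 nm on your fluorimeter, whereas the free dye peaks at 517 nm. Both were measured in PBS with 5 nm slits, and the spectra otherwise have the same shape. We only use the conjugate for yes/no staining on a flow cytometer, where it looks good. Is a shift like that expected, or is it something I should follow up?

Yes, that shift is expected, and there is nothing to follow up. Alexa Fluor 488 commonly moves a few nanometres to the red when it is attached to a protein, because its surroundings are slightly different from those in plain buffer. A difference of 2 nm is also close to the uncertainty in picking the top of a broad peak with 5 nm slits. The unchanged spectral shape and good staining both point to a healthy conjugate.

Your cytometer won't notice the difference. The usual 530/30 filter collects roughly 515 to 545 nm, so it will pick up essentially the same share of the light. Carry on with the 488 nm laser and your current settings. If you run a multicolour panel, use cells or suitable beads stained with this conjugate as the single-colour control, as you would for any reagent.

To keep it working well, store your working aliquot at 4 °C in the dark, and avoid repeatedly freezing and thawing the rest. If you see stray bright events after long storage, spin the stock at about 10,000 g for five minutes and pipette from the top to leave aggregates behind. When you make the next batch, staining known positive and negative cells alongside this one will tell you more than another spectrum would.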